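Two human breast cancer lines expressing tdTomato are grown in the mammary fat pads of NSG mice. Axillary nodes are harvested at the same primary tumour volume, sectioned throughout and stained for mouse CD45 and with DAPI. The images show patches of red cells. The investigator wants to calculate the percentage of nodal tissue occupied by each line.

Outline the intact, nucleated, tdTomato-filled, CD45-negative cells, working blinded. The sources of fluorescence show why this suffices.

Red area is the sum of tumour cells, macrophage cargo and reporter held on follicular dendritic cells. In antibody-producing mice, that last term survives CD45 exclusion and must be removed using CD21/35 and IgD. NSG mice lack B cells, antibodies and developed follicular networks, so the term vanishes. Macrophage cargo remains, but is rejected by its punctate appearance and the CD45 stain.

Only tumour is left. Hence percentage burden is 100 × summed outlined area / summed node area.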